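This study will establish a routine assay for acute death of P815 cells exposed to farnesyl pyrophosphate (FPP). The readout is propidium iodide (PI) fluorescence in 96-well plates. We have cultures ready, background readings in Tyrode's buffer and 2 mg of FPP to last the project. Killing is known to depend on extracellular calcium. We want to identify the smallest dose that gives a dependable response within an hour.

Cells will receive FPP in calcium-free saline for 10 minutes before calcium starts the reaction. FPP added directly to Tyrode's can precipitate, probably lowering the delivered dose, and a calcium-free stock does not prevent this. For budgeting, we expect a threshold near 10 µg/mL, roughly a third to a sixth of the requirement in Tyrode's.

1. We will wash cells twice with calcium-free PBS and resuspend them in 0.9% NaCl with 2.5 µg/mL PI. Potassium will stay at or below 5 mM, because high concentrations delay or block death.
2. Each well will receive 100,000 cells in 80 µL. Protection controls will be preincubated with 100 µM triphenylphosphine oxide for 25 minutes.
3. We will record baseline fluorescence at 531 nm excitation and 632 nm emission.
4. We will mix in 20 µL of 5× FPP in saline to give 6, 9, 12, 18 or 30 µg/mL. The spacing is close because the response is steep.
5. Every well will wait the same 10 minutes, during which fluorescence should remain flat.
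6. We will add 2 µL of 100 mM CaCl₂ to reach about 2 mM, mix, and read immediately and every 30 seconds for 60 minutes.

Each trace will be expressed as F(t)/F(baseline). The working dose will be the lowest that reproducibly separates from controls, probably 12–30 µg/mL. We will assess the full hour, since responses near threshold can take most of it to appear. A plate will count only if FPP-only and calcium-only wells show no uptake, and we will inspect wells microscopically for precipitate.

Saline and Tyrode's also differ in magnesium, potassium, glucose and pH buffering, so the contribution of addition order is unproven. Our pilot will therefore include both orders in saline. The selected dose will not be reported as potency in tissue, which requires measurements with calcium present throughout.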